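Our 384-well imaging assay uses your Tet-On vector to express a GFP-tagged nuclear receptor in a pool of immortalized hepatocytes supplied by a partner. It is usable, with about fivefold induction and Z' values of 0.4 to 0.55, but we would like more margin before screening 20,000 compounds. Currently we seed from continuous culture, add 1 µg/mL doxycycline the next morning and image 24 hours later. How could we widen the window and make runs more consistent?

I would sort the pool first, since uneven expression is the likeliest limit on your window. Collect GFP-negative cells without doxycycline, then induce and keep a narrow, moderately bright band. Expand without doxycycline and freeze enough single-use vials for the whole screen, which removes the drift of continuous culture.

Next, compare 0.1 to 2 µg/mL doxycycline at 24 and 48 hours, choosing by Z'. Use one lot of tetracycline-free serum to keep background low, and image in low-fluorescence medium, scoring median GFP within a Hoechst nuclear mask.

Resting freshly seeded plates at room temperature for 30 to 60 minutes reduces edge effects. Before screening, aim for Z' above 0.5 on three separate days at your final DMSO concentration. If the sorted pool falls short, try clones.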